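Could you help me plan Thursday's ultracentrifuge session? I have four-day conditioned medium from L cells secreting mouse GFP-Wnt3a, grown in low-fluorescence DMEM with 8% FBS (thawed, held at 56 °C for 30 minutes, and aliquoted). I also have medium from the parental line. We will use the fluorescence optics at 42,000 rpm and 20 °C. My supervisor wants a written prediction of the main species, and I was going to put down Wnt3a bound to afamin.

Put down mostly high-molecular-weight Wnt3a, with a reduced afamin peak. That half hour at 56 °C weakens the serum's capacity to form the complex, probably by damaging afamin itself. Large assemblies account for around half the fluorescence even in unheated serum, and heating tips the balance further their way.

On Thursday, load both media without concentrating them or adding detergent. Look for the diminished complex near 7.0 S, a probable trimer near 9.6 S, and a tail of faster species. Monomer should be negligible. A 4.2 S peak shared with the parental medium is albumin-associated, so exclude it when calculating each region's share of the area.

The size of the heating effect needs measuring for your lot. Find an unheated bottle and start parallel cultures with untreated serum, heated serum, and heated serum plus purified afamin. The supplement should bring the 7 S peak back.

Add to your prediction that the large forms will probably remain functional. You can check by normalizing reporter activity to background-subtracted GFP, and by co-culturing with cells secreting the Frizzled8 cysteine-rich domain, which should move signal to about 6.0 S.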